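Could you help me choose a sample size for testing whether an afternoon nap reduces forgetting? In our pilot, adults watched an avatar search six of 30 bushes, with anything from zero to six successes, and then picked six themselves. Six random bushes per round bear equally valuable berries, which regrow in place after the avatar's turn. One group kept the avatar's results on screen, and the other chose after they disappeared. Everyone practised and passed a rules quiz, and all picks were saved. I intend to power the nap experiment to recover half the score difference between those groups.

First find out how much of that difference could be forgetting. Once a demonstration disappears, a minority of adults may repeat it whole, barren bushes included, even after passing a quiz. They have retained every location, so better retention might gain them nothing. If only half your gap is open to improvement, you need roughly four times the sample.

1. Confirm that both groups saw the same mix of demonstration qualities.

2. For each round, count fruiting bushes shown but skipped (M) and barren bushes shown and revisited (F). Plot each person's rates and look for a separate cluster with high F and low M.

3. Mark exact repeats of all six bushes, leaving out perfect demonstrations. Mark total avoidance too, leaving out demonstrations with no berries.

4. Classify anyone showing either pattern in at least half their eligible rounds, and compare prevalence between groups. This step matters most, so inspect the distribution and try other cutoffs.

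5. Check against luck. Someone who recalls only the h successes and guesses the rest matches with probability 1/C(30−h, 6−h), where C counts combinations. With four successes, that is 1/325.

6. Plot errors against h. Copying errors peak after poor demonstrations and vanish after perfect ones, whereas forgotten berries still cause omissions there.

7. Compute expected berries lost as (1−p)M + pF, with p = (6−h)/24. Estimate the group gap with everyone included and again without habitual copiers.

8. For each estimate, set d to half the gap. You need about 16s²/d² people per arm for 80% power at a two-sided 5% level, where s is the corresponding between-person standard deviation of loss in the hidden group.

Budget for the more demanding case. The estimate without copiers is only descriptive, because hiding influences who copies. Choices also cannot tell you whether copiers forgot the outcomes, so test location and outcome recall separately, and ask people their aim, before committing to the nap experiment.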